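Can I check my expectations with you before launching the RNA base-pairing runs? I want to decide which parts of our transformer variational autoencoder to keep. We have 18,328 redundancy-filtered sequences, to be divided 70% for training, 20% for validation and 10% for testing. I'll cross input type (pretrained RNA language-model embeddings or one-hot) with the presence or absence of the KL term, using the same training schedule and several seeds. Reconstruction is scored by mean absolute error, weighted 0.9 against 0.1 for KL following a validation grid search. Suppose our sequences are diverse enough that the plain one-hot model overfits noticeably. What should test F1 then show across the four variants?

The first thing I would examine is the reconstruction loss. Mean absolute error works comfortably on dense targets such as images, whereas a pairing map is almost empty. A 100-nucleotide RNA with 30 pairs fills only about 0.6% of its matrix, so predicting no pairs gives a tiny loss and an F1 of zero. If that shortcut dominated, all four variants would fail together. However, a one-hot model that noticeably overfits is learning training pairs that it cannot generalize, so your premise argues against that failure. Just confirm that the gap appears in F1 as well as in the loss.

The second concern is that the KL effect belongs to your particular weights. Too little KL does nothing, while too much empties the latent code, and the meaning of 0.1 depends on whether each term is summed or averaged. To reverse the expected benefit, your setting would have to push an overfitting model into underfitting. A validation search makes that unlikely, provided it selected on pairing accuracy. Behaviour at other weights limits how widely you can generalize, but does not undermine a choice between the models you will actually use.

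I would expect embeddings with KL to give the highest test F1 and one-hot without KL the lowest, with the two single additions in between. Pretrained embeddings supply information that roughly 12,800 training sequences cannot easily teach, while KL discourages memorization. The embeddings will probably give the larger gain, making embeddings without KL the likely runner-up, although that middle order is less certain. The gains need not add, and KL may help less once embeddings have reduced the overfitting. Launch as planned and expect to keep both, dropping KL only if its gain with embeddings is within the spread across seeds.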